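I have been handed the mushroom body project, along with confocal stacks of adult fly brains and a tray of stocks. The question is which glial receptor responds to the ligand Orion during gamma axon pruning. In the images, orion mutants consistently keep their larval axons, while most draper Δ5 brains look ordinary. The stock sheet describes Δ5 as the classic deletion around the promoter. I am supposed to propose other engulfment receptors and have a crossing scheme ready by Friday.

Before I list receptors, I need to know whether these flies actually lack Draper. Δ5 cuts transcription sharply but spares the coding sequence and leaves some protein. That can be enough for most mushroom bodies to prune, so the mild phenotype may badly understate what Draper does. Strong Δ5 phenotypes in other tissues cannot tell me how much protein pruning requires.

I will start by confirming the lesion in our stock. Then I will blot early pupal brains beside wild type and a confirmed null, if I can get one. Which forms persist in Δ5 is unsettled, and cross-reacting bands could fool me, so that negative control matters. I must also look up the epitope, since a C-terminal antibody would miss an N-terminal piece. RNA levels will not answer this.

My main job is to obtain a coding null. Failing that, I will delete the coding region or disrupt an essential exon present in every isoform. Either way, I will verify protein loss, because a draper frameshift can remove the long isoform and leave a shorter one.

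Then I will raise four genotypes together: wild type, Δ5, the coding null and the orion null. For each I will record the proportion of mushroom bodies with unpruned axons and grade the severity. I will repeat the scoring with an independent axon marker and put the null over a deficiency to check for background effects.

I expect full Draper loss to affect essentially every mushroom body. The evidence for so large a gap is narrow, though, so my own comparison has to decide. If the null matches orion, I need no redundant receptor to explain these images, although I will have neither demonstrated binding nor ruled out a co-receptor. If it falls short, I will build doubles with the null. Doubles with Δ5 could worsen whether the second gene acts with Draper or alongside it.

Friday's proposal will be the four-genotype comparison.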